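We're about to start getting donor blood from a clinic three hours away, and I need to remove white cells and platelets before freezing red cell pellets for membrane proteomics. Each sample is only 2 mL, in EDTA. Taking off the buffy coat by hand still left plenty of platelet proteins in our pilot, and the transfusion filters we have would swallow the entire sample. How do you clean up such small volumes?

I'd use a small cellulose column in a syringe, the classic Beutler method from red cell enzyme work. It suits this volume and retains nearly all the white cells and most platelets while red cells pass through.

Mix equal weights of alpha-cellulose and microcrystalline cellulose (about 50 µm) into a slurry with saline or PBS. Put a filter paper disc in a 5 mL syringe barrel, pour a settled bed of about 2 mL and rinse with 10 mL of buffer. Spin the blood at 150 to 200 × g for 10 minutes with the brake off, remove the platelet-rich plasma and resuspend the cells to about 4 mL. Let this run through by gravity at room temperature, followed by 5 to 10 mL of buffer. Avoid using the plunger, which can dislodge trapped cells.

Wash the collected cells three times in PBS with 1 mM EDTA at about 1,000 × g for 5 minutes, sacrificing the very top of the pellet each time. Freeze aliquots at −80 °C, or make ghosts first if you can, since thawed cells tend to give membranes that retain more haemoglobin.

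Ask the clinic to mix the tubes promptly and ship them insulated at room temperature for processing that day, as chilling activates platelets. Keep the delay similar between donors.

If you'd rather buy something, syringe-format leukocyte filters such as Acrodisc WBC hold up far less blood than transfusion filters, though you'll need to check platelet removal. If platelets persist with either method, finish with anti-CD61 magnetic beads.

Try two or three local samples first, checking recovery and comparing CD41, CD61 and CD45 against your pilot by blot or mass spectrometry. A blood analyser can read zero while there are still enough platelets to show up in the proteome.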